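A neural network modeller might assume that shuffling learned connection strengths erases only the learning. But shuffling can also leave heavily driven neurons short of inhibition, probably destabilising their activity. Performance collapses, and learned wiring gets too much credit.

Cell biologists meet something similar when they mutate the gene regulator YAP to detach it from its partner TEAD. The mutation also loosens its association with another partner, SRF, so responses that need no TEAD can vanish. In both cases, two losses are blamed on one.

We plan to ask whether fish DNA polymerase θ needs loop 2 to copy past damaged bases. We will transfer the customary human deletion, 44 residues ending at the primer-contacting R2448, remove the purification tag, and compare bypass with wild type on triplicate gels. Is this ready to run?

Not yet, because this cut also takes two things. The loop corresponds to learned wiring or TEAD binding, and the boundary arginine to inhibition or SRF binding. Poor bypass would be credited to the loop even if a misplaced primer were responsible.

On a short hairpin, this deletion owes its severe defect to that one hinge residue, and restoring it gives roughly normal activity. For bypass, that is a suspicion to test. Add three constructs: a deletion confined to the disordered interior, the 43-residue deletion that keeps R2448, and intact enzyme with R2448 changed to alanine. Titrate each over a thousandfold range. If both smaller deletions bypass normally and the point mutant struggles, blame the hinge. Implicate the loop's body only if a folded enzyme with its hinges intact still fails.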